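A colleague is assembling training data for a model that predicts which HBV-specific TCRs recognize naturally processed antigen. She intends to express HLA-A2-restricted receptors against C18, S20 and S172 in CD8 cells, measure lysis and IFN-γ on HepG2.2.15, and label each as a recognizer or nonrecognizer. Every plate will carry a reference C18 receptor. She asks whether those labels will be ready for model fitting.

The negative labels need more support. HepG2.2.15 fails to stimulate certain S172 receptors, and not all of those are inactive: recognition of envelope-transfected HeLa, infected HepaRG and higher-envelope HepG2, all bearing HLA-A2, can accompany that failure. Her model could learn the behaviour of one line and report it as a property of the receptors. The C18 reference shows that the plate worked, but cannot vouch for another epitope.

Before assigning a negative label, she should test an unrelated target. For S172, HLA-A2 HeLa with and without the S gene is suitable. She should allow for similar gaps with the other epitopes too. Since collection has not begun, the first design to try is a panel spanning cell backgrounds and antigen amounts, with a high expresser included.

A specific response to processed antigen anywhere earns a positive label, although claims about liver cells need confirmation on infected cells. A negative requires failure throughout, including on cells known to display that epitope. She should expand the panel and leave unresolved receptors out of the training set.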